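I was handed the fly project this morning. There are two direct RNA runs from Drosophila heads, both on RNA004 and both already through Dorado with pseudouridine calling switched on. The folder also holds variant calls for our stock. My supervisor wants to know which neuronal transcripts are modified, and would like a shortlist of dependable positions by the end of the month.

My instinct is to trust only positions where U is also misread as C. But that belongs to RNA002. With this chemistry a real site can be read almost perfectly, so I would be throwing away good candidates. Pooling C reads with the modified ones is no better, as I could be counting polymorphisms or bad alignments.

What I really need is Dorado's error rate on RNA with no modifications. I'll order an in vitro transcribed library and use the very same model and thresholds. Until it arrives, everything is provisional.

Then I'll drop variants and keep positions with 20 or more reference-matching reads labelled modified or canonical. From the modified share of those reads, I'll subtract the control's rate for the 9-mer centred on that position. Anything still at 20% makes the ranked shortlist. Sites with many C reads but little Dorado signal go aside for separate testing.

Both runs could repeat one mistake, so "high confidence" must wait for something like chemical mapping of heads. Other groups' experience is mixed, so I should check my favourites against synthetic oligos with and without pseudouridine.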